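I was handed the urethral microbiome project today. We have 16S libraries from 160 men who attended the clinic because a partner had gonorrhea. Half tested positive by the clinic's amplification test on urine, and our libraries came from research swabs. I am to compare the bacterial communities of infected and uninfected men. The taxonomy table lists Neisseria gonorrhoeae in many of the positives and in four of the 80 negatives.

My instinct is to delete those four entries, since the diagnostic detects fewer organisms than sequencing needs. But its detection limit applies only to what reached the tube, and urine and swabs collect different material.

How many misses should I expect? The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. With prevalence p of 0.5, specificity Sp near 1 and clinical sensitivity Se between 0.90 and 0.98, that is about two to seven men. Four fits.

That is not proof, especially as 16S separates Neisseria species poorly, and I cannot borrow a confirmation rate from chlamydia. I will search every library for the relevant variants, then request replicate gonococcus-specific qPCR on separately extracted specimens. Blanks and men negative by both methods go in too, because similar positivity there would undermine the result.

Confirmed men move to the infected group, with their original labels saved for a sensitivity analysis. Positives without reads stay positive. I will also check that reads rise with qPCR burden and do not track heavily infected neighbors on the plate.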